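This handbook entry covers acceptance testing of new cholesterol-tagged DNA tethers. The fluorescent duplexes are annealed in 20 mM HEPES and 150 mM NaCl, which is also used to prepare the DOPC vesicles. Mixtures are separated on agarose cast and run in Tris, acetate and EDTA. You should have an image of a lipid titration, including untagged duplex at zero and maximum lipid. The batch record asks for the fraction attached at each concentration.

1. Calculate the attached fraction directly from your existing gel as 1 − I/I₀. Here I is the background-corrected free band with vesicles, and I₀ is that band without them. This works because vesicles hold back the DNA bound to them.
2. Keep the buffers as they are. Gel shifts can overstate anchoring when magnesium links DNA to zwitterionic headgroups, as can happen in origami buffers containing 10–15 mM. Such assays call for removing magnesium everywhere and supporting the origami with about 500 mM NaCl. None of the solutions here contains a divalent cation, so there is nothing to exchange.
3. Compare the two untagged lanes as usual. Their free bands should match, showing that attachment requires the tag. Reports on DNA binding in magnesium-free conditions are not uniform across labs, so rely on your own control.
4. Inspect the tagged series for a distinct band that fades steadily with added lipid. Smearing makes intensities unreliable.
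5. Enter the values as membrane association, since mobility says nothing about depth of insertion.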